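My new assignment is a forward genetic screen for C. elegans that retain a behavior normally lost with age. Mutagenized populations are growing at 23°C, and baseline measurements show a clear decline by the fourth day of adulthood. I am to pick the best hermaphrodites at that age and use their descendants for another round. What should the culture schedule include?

They will have few self-sperm left, so I need young males. Mating alone may leave me short of offspring, though. Despite its use for blocking reproduction, FUdR given briefly can improve later mated fertility. I will apply 25 µM from 48 to 72 hours after egg preparation, wash the worms onto seeded, drug-free plates, select at 144 hours, and add unmutagenized Day 1 males. Support for this is limited, so first I will count viable offspring from pulsed and untreated Day 4 wild type, with and without males.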